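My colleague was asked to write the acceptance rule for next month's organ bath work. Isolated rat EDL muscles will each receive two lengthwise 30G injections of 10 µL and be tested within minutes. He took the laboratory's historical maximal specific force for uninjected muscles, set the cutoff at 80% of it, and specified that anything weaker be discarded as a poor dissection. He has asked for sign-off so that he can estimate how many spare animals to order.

This cutoff would probably reject most well-dissected muscles. Two such needle tracks alone remove roughly 30% of maximal force, despite their tiny cross-section, and 20 µL of saline makes no detectable further difference.

Center the provisional acceptance range on 0.7 times the historical value. Because that factor is thinly supported, check it with time-matched untreated, dry-needle and vehicle muscles at 100–200 Hz, where the deficit shows. Set the final range from the vehicle muscles, and budget spares from that. Do not discard drug-treated muscles for weakness alone, since it could be a drug effect.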